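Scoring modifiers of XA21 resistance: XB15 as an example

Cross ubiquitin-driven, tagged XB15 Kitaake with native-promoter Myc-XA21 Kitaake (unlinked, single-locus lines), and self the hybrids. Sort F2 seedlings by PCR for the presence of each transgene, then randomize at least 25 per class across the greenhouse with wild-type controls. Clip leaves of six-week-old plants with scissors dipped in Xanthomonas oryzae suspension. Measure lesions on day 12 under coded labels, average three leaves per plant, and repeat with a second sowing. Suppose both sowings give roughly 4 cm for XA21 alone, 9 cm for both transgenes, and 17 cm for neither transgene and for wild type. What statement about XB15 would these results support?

The results support the statement that overexpressed XB15 partially suppresses XA21-mediated resistance, as expected of a negative regulator.

XA21 alone shortens lesions from 17 cm to 4 cm. Adding XB15 gives back 5 of those 13 cm, or roughly 40% of the protection on this scale, so the plants remain more resistant than wild type. Segregants with neither transgene match wild type, which argues against a background effect from the cross.

Presence-or-absence PCR does pool plants with one and two XA21 copies, so could lower receptor dosage explain the longer lesions? That would require single-copy plants to be concentrated in the class carrying both transgenes. Because the loci are unlinked, both XA21-positive classes should be about two-thirds hemizygous and one-third homozygous. With at least 25 plants per class, chance imbalance is far too small to give a 5 cm gap in two sowings. Dosage can add scatter within each class, but it does not bias the comparison.

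The loss of resistance can therefore be attributed to the XB15 transgene.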